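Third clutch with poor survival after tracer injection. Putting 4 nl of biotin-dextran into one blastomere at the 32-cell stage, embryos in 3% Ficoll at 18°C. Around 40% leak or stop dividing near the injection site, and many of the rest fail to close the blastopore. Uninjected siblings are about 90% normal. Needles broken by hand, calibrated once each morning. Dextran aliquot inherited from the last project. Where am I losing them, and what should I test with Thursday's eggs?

I suspect injection damage, mainly from the volume. Assuming these are Xenopus laevis, 4 nl is a lot for one blastomere at the 32-cell stage, and I'd use 0.5 to 1 nl. Leakage and local arrest also fit a wide or blunt tip. Aim for about 10 µm with a slight bevel, enter shallowly and pause before withdrawing. Calibrate every needle by measuring a drop in oil, and recheck every 20 or so embryos, since your real volume may be well off. A 1 nl drop is 124 µm across.

The blastopore failures could follow from that damage, but prolonged Ficoll or high salt also disturbs gastrulation. Let the embryos heal for two to three hours, then move them to 0.1× MMR well before stage 10. If your uninjected siblings skipped the Ficoll, they haven't controlled for this.

The inherited dextran is the other suspect, since it could be too concentrated, contaminated or contain azide. Make fresh lysine-fixable dextran at about 10 to 25 mg/ml in sterile water, and spin it for ten minutes before loading.

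On Thursday, split one clutch into six groups of 20 to 30: uninjected, 1 nl water, 4 nl water, 1 nl fresh dextran, 1 nl old dextran, and uninjected left in Ficoll through gastrulation. Give the first five the same early transfer. Match tip sizes, inject the same blastomere and alternate between groups so that none gets all the late embryos. Score leakage at 30 minutes, arrest at two hours and blastopore closure when controls reach stage 12.5 to 13.

Losses with 4 nl water alone implicate volume, losses with only the old dextran implicate the aliquot, and losses in the last group implicate the medium. If even 1 nl water does harm, look to the needles and try bevelled ones. Fix a few fresh dextran survivors to confirm that the smaller dose is still detectable.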